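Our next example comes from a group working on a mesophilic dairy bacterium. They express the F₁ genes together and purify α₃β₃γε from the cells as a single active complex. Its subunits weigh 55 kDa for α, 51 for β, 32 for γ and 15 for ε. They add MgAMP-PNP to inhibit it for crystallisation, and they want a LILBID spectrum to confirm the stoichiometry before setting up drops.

Most people would just measure the inhibited sample and compare its mass with the sum of the subunits, and here that is right.

When would you hesitate? If you were building F₁ from separate subunits, AMP-PNP might give you nothing larger than α₂β₂γε, because taking up the third pair appears sensitive to what occupies the nucleotide site. You would then compare it with ATP, ADP, ATPγS and no nucleotide. Results on that point vary between laboratories, and you would have to check your own enzyme. But this group's rings were finished inside the cell, before they ever met the analogue. There is no assembly step left for it to disturb, so they can keep their inhibitor and skip the screen.

First, do the arithmetic, making sure that any tags are counted. Three pairs at 106 kDa, plus 47 for γε, make 365 kDa. For charges one to five, mark m/z values of about 365, 183, 122, 91 and 73 thousand. Mark the series for 350 kDa as well, because ε comes off easily during measurement.

Second, exchange the sample into ammonium acetate, keeping magnesium and AMP-PNP present so that you measure the state you intend to crystallise. Expect bound nucleotide and salt to broaden the peaks and add a little mass.

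Third, use gentle desorption and record the untreated enzyme at the same settings, as you would for any ligand. If both samples show many fragments, turn down the laser energy.

Fourth, assign the largest complex. A charge series corresponding to about 365 kDa confirms α₃β₃γε.

Finally, do the routine checks before crystallisation. Look for one symmetrical size-exclusion peak, and assay ATPase activity against the untreated stock to confirm inhibition. If those are in order, go ahead and set up the drops with AMP-PNP.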